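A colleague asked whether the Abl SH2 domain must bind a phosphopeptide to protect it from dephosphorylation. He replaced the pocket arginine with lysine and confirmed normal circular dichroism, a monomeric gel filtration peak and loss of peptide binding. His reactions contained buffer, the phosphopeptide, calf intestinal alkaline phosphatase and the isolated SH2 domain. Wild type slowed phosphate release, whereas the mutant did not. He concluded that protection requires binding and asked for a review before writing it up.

A pocket mutation can change an SH2 domain's other surfaces while leaving its fold intact. That becomes a problem when the measured activity depends on one of those surfaces, as it does when the SH2 domain of Fes or Abl presses against its own kinase domain and activates it. Lost activity could then reflect either lost binding or a disturbed contact. One would compare ligand-free wild-type and mutant ¹H-¹⁵N HSQC spectra and map the differences onto that contact before interpreting the result.

These reactions, however, contain the isolated SH2 domain. There is no kinase domain for it to activate, and the phosphatase is an unrelated enzyme that works by itself. The ordinary interpretation of the mutant is appropriate, and mapping the kinase-facing surface would not change it. He can finish the work in the usual way.

First, he should confirm that both domains were used at the same concentration and in the same buffer, with equal amounts of peptide and phosphatase. Neither protein stock should contribute phosphate, which inhibits this enzyme and interferes with the readout.

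Second, he should check that the wild-type domain was in excess over peptide and well above the dissociation constant, so that most of the peptide was bound.

Third, he should subtract a blank without phosphatase and compare initial rates across replicate reactions, including one condition without any SH2 domain. That condition defines the unprotected rate, which a nonbinding mutant should approach.

Finally, he should present the folding and binding measurements beside the rates. Together they show that the mutant is a folded, soluble protein that has lost its hold on the peptide.

With those routine details in order, his conclusion stands. He can report that the domain protects the phosphopeptide by binding it.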